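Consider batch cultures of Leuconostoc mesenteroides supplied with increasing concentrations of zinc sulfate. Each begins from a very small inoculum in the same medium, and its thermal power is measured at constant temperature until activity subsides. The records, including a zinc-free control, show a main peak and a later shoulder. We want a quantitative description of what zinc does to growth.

Ordinarily one compares early exponential rates, but these overlook later phases and merge two properties whose changes can cancel.

To separate them, assume that heat tracks growth within a phase. Biomass is then proportional to cumulative heat H, and remaining nutrient to H0 − H, where H0 marks exhaustion. Power equals H times the specific growth rate, so Monod saturation gives

P = r0·H·(H0 − H)/(H0 − H + Hf),

with maximal rate r0 and half-saturation constant Hf.

At small H, the slope is r0·H0/(H0 + Hf). Raising r0 and Hf together can leave it unchanged. Only the bend distinguishes them, so plot P against H and fit through each peak or shoulder separately, keeping H cumulative and excluding transitions and tails.

Now set the remaining nutrient to Hf,control. The treated culture's saturation becomes

x = Hf,control/(Hf,control + Hf,zinc),

and its rate relative to the control's maximum becomes

y = x·r0,zinc/r0,control.

Report both for every phase. Starting from (0.5, 0.5), a reduced r0 lowers only y, reduced affinity lowers both proportionally, and compensation moves only x. This affinity is apparent and identifies no mechanism.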